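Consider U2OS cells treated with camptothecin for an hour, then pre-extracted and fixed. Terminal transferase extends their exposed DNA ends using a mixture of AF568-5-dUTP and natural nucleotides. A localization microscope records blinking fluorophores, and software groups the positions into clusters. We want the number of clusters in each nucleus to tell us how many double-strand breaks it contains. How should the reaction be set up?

Suppose each addition independently carries dye with probability p. A tail of n additions is then dark with probability (1 − p)^n. Abundant natural dNTPs, apparently the faster substrates, make p small, while brief incubation limits n. Apoptosis recipes do both, so ends go uncounted. Raise p by using 50 µM dye-dUTP with 10 µM total dNTPs, and allow the slow additions about 12 hours at 37 °C. This simplified model is unproven, so titrate dNTPs and time on matched samples until counts, minus a low no-enzyme background, level off.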